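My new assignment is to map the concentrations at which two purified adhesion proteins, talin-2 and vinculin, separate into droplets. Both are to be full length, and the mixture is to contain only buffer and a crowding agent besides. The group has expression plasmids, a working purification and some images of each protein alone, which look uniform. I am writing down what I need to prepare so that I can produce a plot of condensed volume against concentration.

Above all, I must build a vinculin with both of its head–tail contacts broken. That means full-length human protein carrying N773A/E775A together with K944Q/R945Q/K1061Q. Nothing here will activate talin, so vinculin has to engage the closed molecule and tie its dimers together. The usual N773A/E775A mutant keeps one contact, and I would probably spend weeks mapping empty wells. The isolated D1 domain would be just as unproductive, even though it binds.

With that protein and dimeric talin-2 in hand, I will combine the stocks first and then dilute into 10 mM imidazole (pH 7.5), 50 mM KCl, 1 mM each of MgCl2, EGTA and DTT, 0.2 mM ATP and 0.25% methylcellulose (4000 cP), plus an oxygen scavenger. I must match the final salt across wells, since larger protein additions carry more in.

My opening guess is 1 to 6 µM, equimolar, with total droplet volume measured after an hour at room temperature. Fusion and bleach recovery will test liquidity, and wild-type vinculin should give none. The resulting map will apply only to this buffer.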